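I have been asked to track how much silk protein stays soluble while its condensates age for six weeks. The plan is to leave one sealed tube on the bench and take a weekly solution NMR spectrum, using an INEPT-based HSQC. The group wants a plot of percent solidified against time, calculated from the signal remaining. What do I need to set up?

I need an independent readout of solid. In FUS fragment droplets under magic-angle spinning, solid appears within hours, yet the mobile INEPT signal grows and narrows over weeks. Labs disagree on that, and unspun silk may behave differently, so I'll check my own referenced integrals at the start, two days and five weeks, with fixed settings and tube weighings. If they grow beyond session error, I'll look for cleavage by running the final tube contents beside a frozen starting aliquot on a peptide-resolving gel. I'll request cross-polarization measurements on matched material, fit the two series separately, and label my plot “mobile signal.”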